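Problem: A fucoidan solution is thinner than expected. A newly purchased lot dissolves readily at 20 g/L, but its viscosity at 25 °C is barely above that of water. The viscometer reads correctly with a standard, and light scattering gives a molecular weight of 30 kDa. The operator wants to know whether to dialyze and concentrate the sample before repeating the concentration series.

Only the label says this powder is fucoidan. A credible molecular weight can appear even when the polymer is undetectable, and low viscosity alone cannot decide the matter.

Postpone dialysis and submit the original powder for sugar chromatography after acid hydrolysis, combustion analysis for sulfur, and infrared spectroscopy. Require fucose as a major component, substantial sulfur and a sulfate band at 1210–1260 cm⁻¹. General carbohydrate bands do not count. Replace a lot that lacks fucose or sulfate, since purification cannot supply them. Investigate concentration and chain length only after it passes.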